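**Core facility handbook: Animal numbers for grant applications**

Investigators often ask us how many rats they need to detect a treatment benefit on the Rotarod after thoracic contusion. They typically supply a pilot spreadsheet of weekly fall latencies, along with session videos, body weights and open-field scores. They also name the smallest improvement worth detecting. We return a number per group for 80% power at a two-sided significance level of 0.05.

These spreadsheets arise from someone placing a rat on the rod and entering zero if it does not stay there. That includes rats unable to hold on and trained rats that never try. A standard deviation taken from the raw column mixes ability with willingness, while one taken without any zeros omits the most impaired animals.

1. **Fix the definition and analysis first,** so that results cannot influence them. An attempt is a forepaw grasp with effort to remain on. This requires unimpaired forelimbs.
2. **Have two blinded raters code the videos,** because the criterion is unvalidated. Attempts keep their latency, including 0 s for inability. Jumps, passive releases and absent grasps are refusals with blank latency. Recheck zeros from rats that step with weight support. If effort cannot be seen, request a new pilot.
3. **Require the same coding in future sessions,** so that the estimate applies. Log grasp, stepping, outcome, retries, latency, weight and open-field score. Before coding refusal, check health, pain and cage-lid grip, and allow two rested retries.
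4. **Average each rat's attempts at the endpoint week.** Calculate the mean m and standard deviation s across rats, and the fraction p with no attempts, whose sessions are missing. Refusal may reach a third to a half, but evidence is limited, so use the local rate.
5. **Calculate enrollment.** To detect a difference d, about 16s²/d² participating rats are needed per group. Divide by (1 − p) to cover refusals. With illustrative values of s = 30 s, d = 30 s and p = 0.4, enroll 27.
6. **Show the cost of scoring refusals as zero.** If refusal is unrelated to ability, the difference becomes (1 − p)d and the variance becomes (1 − p)s² + p(1 − p)m². With m = 100 s, taken midway between the groups, the same example needs roughly 145 per group.
7. **Write the reporting rule into the application.** Require refusal counts by group and week and a second analysis with refusals as zeros, because refusal may reflect impairment. That analysis will have less power. Unless pilot participation is good, make open-field scoring the primary outcome and size the experiment for it.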